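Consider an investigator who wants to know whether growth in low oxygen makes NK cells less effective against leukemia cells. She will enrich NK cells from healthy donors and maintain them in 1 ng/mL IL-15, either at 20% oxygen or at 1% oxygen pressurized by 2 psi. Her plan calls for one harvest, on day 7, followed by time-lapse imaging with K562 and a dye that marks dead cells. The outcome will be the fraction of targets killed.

The choice of harvest day depends on the readout. A week of culture conceals hypoxic suppression when whole PBMCs in low-dose IL-15 are scored for CD107a and IFN-γ against K562. Both markers are reduced on day 3, whereas on day 7 CD107a is level with the control and IFN-γ exceeds it. Experiments that seek suppression of those markers therefore use day 3.

This investigator, however, is counting dead targets in cultures of enriched NK cells. Their killing is impaired by the third day of hypoxia and stays impaired on the seventh, even though their degranulation is normal by then. Her assay measures the deficit directly, and an earlier harvest is unnecessary.

She should keep the single day-7 harvest. A suitable procedure is to plate two viable NK cells per target, include target-only wells to measure spontaneous death, and image both groups at 20% oxygen for up to 48 hours. She can then compare the hypoxic and normoxic killing curves within each donor, as planned.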